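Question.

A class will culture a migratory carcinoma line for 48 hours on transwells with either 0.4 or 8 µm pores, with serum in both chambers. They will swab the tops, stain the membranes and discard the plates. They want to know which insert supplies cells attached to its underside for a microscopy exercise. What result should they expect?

Model answer. Part of the sample is thrown away, which misleads when that part contains some of what is being measured. For example, receptor-coated particles of the protein BAFF inexplicably precipitate on ice and are lost with the pellet. Similarly, transwell cells can cross and fall into the well, especially in long assays with serum on both sides, so conclusions about total crossing require a lower-well count.

This class, however, wants only attached cells. Shedding may occur, but a fallen cell is no part of that population. They should stain as planned, expecting cells beneath the 8 µm membrane and essentially none beneath the 0.4 µm membrane, whose pores are too narrow.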